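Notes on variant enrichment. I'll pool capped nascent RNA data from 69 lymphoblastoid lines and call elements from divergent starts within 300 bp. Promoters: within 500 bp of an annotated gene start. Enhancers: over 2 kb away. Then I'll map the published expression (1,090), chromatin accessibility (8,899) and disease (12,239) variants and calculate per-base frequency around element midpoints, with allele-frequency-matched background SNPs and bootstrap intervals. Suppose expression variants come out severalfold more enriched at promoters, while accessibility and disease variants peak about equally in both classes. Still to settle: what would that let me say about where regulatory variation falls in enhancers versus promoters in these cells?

Let's start with what we're plotting: the density of associated variants around an average element, compared with frequency-matched background. That measures concentration. If enhancers greatly outnumber promoters, they can be less enriched per base and still hold as many variants in total.

Could our element definition create the contrast? Divergent transcription selects active elements and misses silent or very weak enhancers. But we call both classes by the same rule, nascent RNA captures unstable enhancer transcripts, and pooling 69 lines helps sensitivity. To produce a severalfold gap, our enhancer set would need to be largely inert, badly centred or unusually poor in regulatory function. That should also flatten its accessibility and disease peaks, yet those match the promoter peaks. So the definition sets our scope, but is unlikely to explain the difference.

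Next we ask how the variants were found. Expression studies most readily detect large effects, and promoter variants act directly on a gene, while enhancer effects are often smaller or buffered by other enhancers. That could contribute appreciably to the gap, so our statement concerns detected expression variants. It doesn't undo the observed pattern. Published variants are also often linked markers for the causal ones, which mostly broadens the peaks and prevents us from assigning causality to any single hit.

We can therefore say that, among transcribed elements in these lymphoblastoid cells, known expression variants are severalfold more concentrated at promoters, whereas accessibility and disease variants are about equally concentrated at enhancers and promoters. Both classes carry regulatory variation, and the expression catalogue alone would understate the relevance of enhancers to chromatin state and disease. Smaller or more context-dependent enhancer effects on expression are a reasonable interpretation, though these profiles do not test that directly.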